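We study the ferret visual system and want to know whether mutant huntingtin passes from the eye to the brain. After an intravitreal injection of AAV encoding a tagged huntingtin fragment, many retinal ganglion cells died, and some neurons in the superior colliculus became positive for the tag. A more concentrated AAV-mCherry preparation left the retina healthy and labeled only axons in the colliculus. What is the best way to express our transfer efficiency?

Hold off on calling it transfer. Degenerating retinal terminals may have spilled vector into the colliculus, and local transduction could account for every tagged cell. Concentrated mCherry vector only tested healthy axons, and the same reporter can appear downstream once a projection dies.

Mix it with your damaging huntingtin dose. Compare against mCherry alone, matching capsid, promoter, timing and total particles. Red collicular neurons found only after the mixture mean you should treat the spread as nonspecific. Vector escape has only indirect support, so check those neurons for transgene RNA by in situ hybridization.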